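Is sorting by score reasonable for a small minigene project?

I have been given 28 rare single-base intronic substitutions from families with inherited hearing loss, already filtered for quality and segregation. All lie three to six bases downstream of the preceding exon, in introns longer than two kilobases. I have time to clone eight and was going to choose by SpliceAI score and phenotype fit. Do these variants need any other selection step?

Your plan is reasonable. A separate selection step matters when variants could disrupt a branchpoint, which SpliceAI may score as low as zero, or create an acceptor dinucleotide between the branchpoint and the natural acceptor. Those checks concern roughly the last hundred bases of an intron. Your substitutions all sit in donor sites, at the opposite end of long introns, so branchpoint maps would add nothing. SpliceAI generally handles donor changes well. Choose your eight by score and phenotype fit, and compare each construct with its reference allele.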